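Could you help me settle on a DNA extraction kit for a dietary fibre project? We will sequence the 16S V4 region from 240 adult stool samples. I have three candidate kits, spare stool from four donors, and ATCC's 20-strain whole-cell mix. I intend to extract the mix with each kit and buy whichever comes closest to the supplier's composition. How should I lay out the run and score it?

Add a second supplier's whole-cell mock, such as Zymo's. A mock can miss its label for reasons peculiar to the product. ATCC's mix can give over 30% Bacillus against a nominal 6%, even with kits that handle stool well, so the closest match need not be your best kit.

1. Extract both mocks in duplicate with every kit, alongside blanks and unpooled aliquots from each donor. Sequence matching DNA standards to reveal errors after extraction.
2. Multiply each cell fraction by its 16S copy number and divide by the sum of those products. Against these expected shares, calculate ratios and Bray-Curtis dissimilarity by genus. Aim for errors within roughly threefold for cells and 1.5-fold for DNA.
3. If every kit severely distorts one mock in the same way but recovers the other, report the distorted mock and leave it out of the ranking.
4. Choose on the interpretable mock, blank contamination and practicality. Confirm that donors differ much more than kits do.

Evidence for the Bacillus excess is limited, so check it with qPCR or another lot.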